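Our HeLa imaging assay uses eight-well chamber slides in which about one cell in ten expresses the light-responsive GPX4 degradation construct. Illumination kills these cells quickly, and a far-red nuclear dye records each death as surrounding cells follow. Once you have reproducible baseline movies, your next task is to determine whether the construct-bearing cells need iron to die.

1. **Use 2,2′-bipyridyl for this question.** It reaches intracellular iron. Deferoxamine penetrates poorly and can protect just the surrounding cells, even when added hours early.
2. **Prepare 15.6 mg/mL in DMSO and dilute 1:1000.** This gives 100 µM, so control chambers need 0.1% DMSO.
3. **Dose before illuminating, and do not wash out.** Chelation must be in place as GPX4 falls. Start with a 30–60 minute lead, which is not optimized.
4. **Photograph the tag first.** It vanishes with GPX4, and you must distinguish expressers from neighbors.
5. **Compare areas under each population's death curve.** Expresser survival supports iron dependence, whereas pooled counts can disguise blocked spread as partial rescue.
6. **Pretreat another chamber with 3–5 µM ferrostatin-1.** Bipyridyl is not specific to iron, so ferroptosis needs corroboration.
7. **Exclude artifacts.** Check bipyridyl tolerance in darkness, GPX4 loss during chelation, and phototoxicity with a degron-free construct.
8. **Include 100 µM deferoxamine separately.** This probes spread and checks the chelator difference in your hands, since evidence is thin and other labs report mixed outcomes.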